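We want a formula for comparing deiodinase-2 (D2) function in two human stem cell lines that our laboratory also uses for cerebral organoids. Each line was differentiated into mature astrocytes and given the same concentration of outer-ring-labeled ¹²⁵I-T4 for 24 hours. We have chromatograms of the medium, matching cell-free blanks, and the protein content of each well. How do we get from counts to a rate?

These cells are mature astrocytes, which export the T3 they make. Precursor-rich organoids can release none detectably despite active D2 and need assaying as sonicates, but here the medium serves.

Let f be the blank-subtracted fraction of counts in T3. D2 removes either of two equivalent outer-ring iodines, so half the converted tracer becomes labeled T3 and half yields labeled iodide. The converted fraction is therefore 2f. Multiplying by the substrate supplied and normalizing gives net T3 release = 2f × pmol T4 ÷ (mg protein × 24 hours). Compare the lines on that value.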